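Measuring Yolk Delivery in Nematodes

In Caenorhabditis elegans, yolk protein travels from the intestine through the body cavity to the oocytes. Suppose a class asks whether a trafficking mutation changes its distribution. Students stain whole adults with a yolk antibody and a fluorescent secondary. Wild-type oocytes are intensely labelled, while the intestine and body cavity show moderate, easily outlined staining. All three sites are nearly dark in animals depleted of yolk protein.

The first thing to inspect is the dimmest relevant site in normal animals. When a protein is plentiful at its destination but undetectable along its route, a conjugated secondary can make different genotypes look alike. That situation warrants amplification with a biotinylated secondary, avidin-biotin-peroxidase and fluorescent tyramide.

In these worms, the entire route is already visible, and the depleted animals show that the staining is specific. A fall at any of the three sites could be detected, so the class should continue with its fluorescent secondary. Amplifying would add background and sacrifice a sharp, roughly linear signal.

Process mutant and normal adults of the same age together. Choose confocal settings that leave the brightest specimen unsaturated, and keep them constant. With the genotypes concealed, measure mean intensity in the intestine, body cavity and oocytes, subtracting the corresponding background. Obtain one value per site per worm and compare the sites individually. Weaker oocytes accompanied by a brighter body cavity, for example, would suggest impaired uptake.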